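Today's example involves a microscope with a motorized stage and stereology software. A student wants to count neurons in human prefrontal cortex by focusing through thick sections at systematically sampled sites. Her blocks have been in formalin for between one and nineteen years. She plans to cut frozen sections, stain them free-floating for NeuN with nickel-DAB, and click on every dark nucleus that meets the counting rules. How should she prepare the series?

Pick an antibody shown to work in tissue as old as yours, and pilot it on your oldest and newest blocks. Here, start with Abcam's mouse monoclonal ab104224. Heat the sections for 20 minutes in tubes of pH 6.0 citrate standing in boiling water. Cool, quench, permeabilize and block them, then incubate at 1:5,000 for 18 hours at room temperature. Give every section the same development time.

Why won't any respected monoclonal do? Because antibodies against one protein can tolerate formalin very differently. Rabbit monoclonal ab177487 works after a year, yet can miss nearly every neuron from five years onward, while ab104224 remains usable to about twenty. However unbiased your sampling, you cannot click on an invisible nucleus. If a section looks empty, check its neighbor with cresyl violet and try another antibody.

Then match any comparison groups for fixation time, or include it as a covariate. Even successful NeuN staining fades somewhat. Nissl and Iba1 fade too, while GFAP can darken. The evidence is narrow and laboratories disagree, so let your own pilot decide.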